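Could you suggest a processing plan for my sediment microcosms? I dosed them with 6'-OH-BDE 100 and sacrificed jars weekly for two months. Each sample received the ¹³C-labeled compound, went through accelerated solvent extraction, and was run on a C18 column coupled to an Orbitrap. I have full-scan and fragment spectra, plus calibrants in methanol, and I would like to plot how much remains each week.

Plan on integrating two peaks per channel. Your analyte and its label both turn partly into an unidentified OH-pentaBDE that elutes slightly earlier. Extraction promotes this, so integrating only the calibrant-matched peak loses signal and could make late jars look empty.

Find the pair in each injection's labeled trace, and accept only coeluting native peaks with confirming fragments. For jars, blanks and calibrants, divide native parent plus product area by labeled parent plus product area.

Equal response of parent and product is unverified, so check accuracy with freshly spiked sediment, and flag product-only detections.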